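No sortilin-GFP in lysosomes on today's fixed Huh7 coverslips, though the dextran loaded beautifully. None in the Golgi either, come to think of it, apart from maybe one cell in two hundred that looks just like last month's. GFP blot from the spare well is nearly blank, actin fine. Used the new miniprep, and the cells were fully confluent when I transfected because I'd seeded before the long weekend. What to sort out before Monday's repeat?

Your transfection failed, most likely because the cells were confluent. The rare normal cell suggests the construct is fine.

1. Split the stock now, then seed on Sunday for 60 to 80% confluence on Monday. Try 40,000 and 60,000 cells per well in a 24-well plate.

2. Check the miniprep, since low concentration or endotoxin could contribute. Look for an A260/280 near 1.8 and a strong supercoiled band on a gel, though neither reveals endotoxin.

3. Transfect old and new DNA side by side, at about 500 ng per well. If only the old works, make an endotoxin-free prep. If both fail, try fresh reagent and a fresh thaw.

Check for green cells at 24 hours before spending any dextran.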